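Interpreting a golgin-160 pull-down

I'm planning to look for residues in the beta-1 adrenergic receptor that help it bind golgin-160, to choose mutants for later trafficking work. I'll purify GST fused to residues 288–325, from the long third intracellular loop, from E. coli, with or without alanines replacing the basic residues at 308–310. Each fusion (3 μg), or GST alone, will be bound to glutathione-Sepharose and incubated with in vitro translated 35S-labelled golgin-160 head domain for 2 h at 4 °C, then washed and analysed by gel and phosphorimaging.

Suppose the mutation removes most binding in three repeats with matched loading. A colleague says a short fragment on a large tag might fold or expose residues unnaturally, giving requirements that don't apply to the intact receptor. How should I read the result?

My first question is how much native structure this fragment has to lose. If I cut 38 residues out of a folded domain, I could easily expose a buried surface and map a meaningless binding site. But the long third loop of this receptor is largely flexible and exposed to the cytoplasm, and such regions usually bind partners through short linear motifs. Those tend to survive transfer onto GST well. Basic side chains in particular are likely to face solvent in either setting.

For the colleague's concern to overturn the result, residues 308–310 would have to be inaccessible in the receptor, or the alanines would have to create some fold peculiar to the fusion. The patch lies about twenty residues from the GST junction and fifteen from the free end, and both constructs carry the same tag. Nearby lipids or other partners could modify its availability in cells, but I see no particular reason to expect the fragment to invent the requirement.

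I also wonder about charge, since removing three basic residues could weaken a general electrostatic attraction to golgin-160. That is plausible, and this comparison won't separate a precise motif from a need for local positive charge. Either way, though, the residues contribute to the binding being measured, so it wouldn't change which mutant I chose. Matched loading of intact fusion rules out simply having less bait.

I would read the result as showing that the basic patch at 308–310 is needed for efficient binding of this loop fragment to the golgin-160 head domain in vitro. It doesn't show that each of the three residues makes a contact. It is a sound reason to put the triple-alanine mutation into the full-length receptor and go ahead with the trafficking work, where its importance in cells can be tested.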